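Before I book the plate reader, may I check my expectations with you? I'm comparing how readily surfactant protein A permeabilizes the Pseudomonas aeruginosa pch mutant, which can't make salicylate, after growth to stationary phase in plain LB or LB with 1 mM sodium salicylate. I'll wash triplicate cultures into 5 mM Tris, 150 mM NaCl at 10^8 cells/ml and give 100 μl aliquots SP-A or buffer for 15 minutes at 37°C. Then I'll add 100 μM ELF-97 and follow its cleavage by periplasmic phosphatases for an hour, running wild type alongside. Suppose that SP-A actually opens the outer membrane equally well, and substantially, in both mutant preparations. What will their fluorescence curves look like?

Let's start with what ELF-97 needs: an outer membrane that limits substrate access, and active phosphatase behind it. An assay that works in enteric bacteria could be weaker in Pseudomonas grown in LB, where phosphate represses the inducible alkaline phosphatase. But we have other phosphatases available and a tight outer membrane to keep background low. Both preparations also share the same LB, so this should affect their scale equally.

Could salicylate inactivate those enzymes and mimic protection? It is a weak chelator of their zinc and magnesium, and 1 mM in rich broth is unlikely to strip bound metal. Washing then takes it to roughly micromolar levels or below, too little for meaningful inhibition or optical interference. We would need a large, lasting loss of enzyme activity, and we have no particular reason to expect one. A lysed aliquot of each preparation would confirm comparable activity.

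So we should expect both SP-A-treated mutant curves to climb well above their low, slowly rising buffer controls and to lie approximately on top of each other. There may be a short lag while the fluorescent product begins to precipitate, followed by a steady rise and perhaps late flattening. Growth with salicylate should show no apparent protection.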